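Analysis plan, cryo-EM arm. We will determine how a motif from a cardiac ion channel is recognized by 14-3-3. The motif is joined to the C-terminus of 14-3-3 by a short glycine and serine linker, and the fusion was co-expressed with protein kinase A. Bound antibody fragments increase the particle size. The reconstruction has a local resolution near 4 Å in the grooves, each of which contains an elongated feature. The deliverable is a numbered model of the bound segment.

Most people would dock a known complex and substitute the channel's residues. At this resolution, that model could fit with both register and direction wrong. The kinase can apparently phosphorylate a linker serine just before the motif's arginines, and that segment, bound backwards, mimics a normal site.

We will therefore assign the phosphoresidue chiefly by counting from the folded domain. We will list all tail serines and threonines, noting arginines two or three positions away on either side. Before building, we will trace each groove's density to a subunit's conserved C-terminal tryptophan, recording its length and point of entry. A residue n positions later reaches at most about 3.5 × n Å between alpha carbons. A long gap excludes early candidates, but only a continuous path that is too short argues against the intended site.

Feasible candidates will be refined identically in both directions, with ties reported as ambiguous. Evidence for reversed binding is thin, so any suspected case will be checked by mass spectrometry and with a linker lacking serine and threonine.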